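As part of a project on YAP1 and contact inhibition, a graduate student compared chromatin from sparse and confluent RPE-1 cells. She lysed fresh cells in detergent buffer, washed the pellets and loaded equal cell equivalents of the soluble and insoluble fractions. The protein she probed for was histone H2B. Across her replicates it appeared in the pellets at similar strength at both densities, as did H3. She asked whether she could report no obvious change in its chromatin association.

She can, and her preparation is suitable as it stands.

Native lysis becomes a concern when the target is a weakly or indirectly bound regulator. YAP1, for example, can leave chromatin during washing while the histones remain, so that two different conditions look alike. Crosslinking intact cells with cleavable DSP is useful when such a protein must survive harsh washes, or when it looks nuclear under the microscope but blots as soluble.

Although her project concerns YAP1, this blot measures H2B. It is a core histone with DNA wrapped around it, and it stays bound through ordinary detergent washes. Crosslinking would add work without solving any problem here.

She should finish in the usual way by confirming that the exposures are unsaturated, quantifying each replicate and showing the soluble lanes beside the pellets. Her conclusion should be limited to H2B.

If she later reprobes for YAP1, these histone bands will not vouch for its retention. Labs have mixed experience of YAP1 loss, so she would need to check those fractions against immunofluorescence of matched cultures.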